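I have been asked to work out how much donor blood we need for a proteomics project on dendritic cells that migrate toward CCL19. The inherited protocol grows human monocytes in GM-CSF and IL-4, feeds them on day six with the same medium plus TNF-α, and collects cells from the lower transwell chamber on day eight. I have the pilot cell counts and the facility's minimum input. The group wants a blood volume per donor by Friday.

I could divide the required input by the pilot yield, but that yield depends on CCR7, and the day-six feed contains IL-4. With TNF-α as the only maturation stimulus, IL-4 can cut CCR7 to half or less and reduce chemotaxis. It can also raise background movement. I might request too much blood and still send the facility poorly matured cells, so I need a new yield first.

I will collect the immature cells, floaters included, and spin off the old medium. Then comes the essential part, which is three large washes in cytokine-free RPMI. Just dropping IL-4 from the feed is unlikely to work, because 1 ng/mL is enough to inhibit.

The cells will go into fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α for 48 hours. This advice rests on one lab's in vitro work and the effect depends on the donor, so I will also run an IL-4 arm and an immature arm from each pilot donor.

At harvest I will verify CD1a and DC-SIGN, then look at CCR7, CD25 and CD83 together. CD83 by itself could make both matured arms look acceptable.

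For migration, I will use 8 µm inserts, RPMI with 1% human albumin, and 500 ng/mL CCL19 for five hours. Each arm gets its own medium-only wells, whose counts I will subtract to see how much recovery is due to the chemokine.

Once that response is convincing, I can calculate blood volume as required cells / (mature cells obtained per mL of blood × fraction recovered below the insert). That fraction uses the unsubtracted count, since those are the cells we physically collect. I will plan around the lower-yielding donors and allow for handling losses. Any figure I give on Friday will be marked provisional.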